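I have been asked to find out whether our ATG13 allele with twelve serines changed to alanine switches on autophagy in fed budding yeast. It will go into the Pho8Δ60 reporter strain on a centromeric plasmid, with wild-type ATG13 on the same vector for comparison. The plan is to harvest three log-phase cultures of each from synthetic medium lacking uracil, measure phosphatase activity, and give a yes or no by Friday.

I can't give a no from log-phase cultures alone. A constitutively active mutant can read barely above wild type while it divides. With plasmid-borne Atg13-44A, hydroxyurea (HU) arrest makes that slight signal strong and leaves wild type at baseline. That is only one allele, but it is good reason to try ours the same way.

I'll dilute both strains to OD600 0.3 and split each culture three ways. One portion gets fresh 2 M HU to 200 mM, one keeps growing, and one is starved of nitrogen as a positive control. I'll follow OD and assay at four hours.

Growth probably dilutes the activated enzyme, but HU might also stimulate autophagy in the mutant, so the treated value won't stand for untreated flux. To claim induction without HU, I need a difference between the untreated strains.

A rise in wild type would confound the test. If neither strain rises although HU slows growth and starvation works, I'll report no detectable induction under these conditions. If only ours rises, I'll keep it and check that the signal needs Atg17 but not Atg19.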